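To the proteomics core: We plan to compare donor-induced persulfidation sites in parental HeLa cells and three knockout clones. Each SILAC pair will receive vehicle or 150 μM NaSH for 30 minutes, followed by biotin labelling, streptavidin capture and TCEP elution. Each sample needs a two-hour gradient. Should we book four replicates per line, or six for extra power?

Reply: Both bookings assume that a short treatment produces an effect to compare. Where a reagent relies on a preliminary reaction, the exposure can end with hardly any effect, and replication won't create one. Sulfide relies on oxidation to modify reduced cysteines. You might pay for 24 runs of basal signal and decide that none of your genes matters.

We can't predict HeLa, but in HEK293 a similar pulse can leave virtually all sites unmoved while polysulfide raises the majority. Limited oxidation is probably involved. Other groups do see total persulfidation climb in different cells with an hour or more of sulfide, for reasons not yet established.

Please book only a parental-line pilot now, with your pulse and 200 μM Na₂S₄ for 30 minutes, each against vehicle. Send unenriched input for normalization. Two flat distributions would mean troubleshooting the workflow. A shift with polysulfide alone would mean switching donor, or exploring sulfide doses and times. Once a treatment works, book four replicates per line with label swaps, and require quantification in three.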